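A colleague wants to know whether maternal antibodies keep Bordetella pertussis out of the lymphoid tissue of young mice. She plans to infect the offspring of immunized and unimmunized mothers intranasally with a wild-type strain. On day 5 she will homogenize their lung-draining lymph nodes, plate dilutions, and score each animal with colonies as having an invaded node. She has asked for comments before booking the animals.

The scoring rule needs to change. With some strains that make active pertussis toxin, young mice yield a hundred or more colonies from these nodes on day 5, although sections show bacteria only on the capsule or in neighboring tissue. A strain lacking active pertussis toxin but retaining adenylate cyclase activity is also culture-positive, and is plentiful inside. Her rule would score both as invasion, so she needs to measure location in each group.

1. She should collect separate, matched nodes for culture and microscopy on day 5. She can detect bacteria with a fluorescent reporter, checking that recovered colonies keep it, or with antiserum, remembering that it stains debris too.
2. One serviceable preparation is 4% paraformaldehyde followed by 30% sucrose, each for 24 hours at 4°C. She should cut 10 µm longitudinal cryosections and stain with anti-B220, anti-CD3 and DAPI. These reveal the lymphocyte zones but do not specifically label capsule or lymphatics.
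3. She should tile entire sections at 40× and keep separate counts for B-cell zones, T-cell zones, the region on or just under the capsule, and surrounding tissue.
4. Sampling must cover several depths, because thin sections can miss sparse bacteria. Colonies per node multiplied by the fraction of node volume imaged gives the sightings expected if those bacteria were inside. If that is only one or two, she needs more sections.
5. To see whether attached tissue inflates the counts, she should trim and rinse nodes from about three infected animals without tearing the capsule, then plate nodes, trimmings and rinse separately. If much of the growth comes away, routine trimming is worth trying, with each fraction reported. If most remains, it could still be capsular, and sections must supply the location.

I recommend comparing the groups on intact bacteria in B-cell and T-cell zones, with colony counts reported alongside as viable bacteria associated with the node.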